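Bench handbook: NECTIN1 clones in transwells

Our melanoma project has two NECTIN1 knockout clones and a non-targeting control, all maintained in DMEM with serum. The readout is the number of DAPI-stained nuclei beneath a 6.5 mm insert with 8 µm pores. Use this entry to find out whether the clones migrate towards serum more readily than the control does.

1. Plate 40,000 washed cells per insert, because junctions require touching neighbours.
2. Starve them there for 12 hours, excluding serum, insulin and IGF1 from both chambers. This wait is essential, as freshly trypsinised controls lack junctions and can match the knockouts.
3. Confirm border α-catenin on a spare control insert. Without it, a negative result is uninterpretable.
4. Shift the inserts gently over 10% serum, so that the gradient meets an intact layer.
5. Fix after 6–24 hours, depending on speed, and divide each clone's count by that run's control.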